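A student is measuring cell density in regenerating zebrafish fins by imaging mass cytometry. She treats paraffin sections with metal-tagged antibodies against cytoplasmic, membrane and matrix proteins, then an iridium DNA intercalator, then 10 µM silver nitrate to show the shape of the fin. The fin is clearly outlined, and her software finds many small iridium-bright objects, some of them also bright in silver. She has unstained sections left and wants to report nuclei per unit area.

**1. Most people would first ignore silver and count the iridium objects. Why does that fall short?**

Silver nitrate applied after iridium can form flakes containing both metals, even at 10 µM. These remain in the iridium image and may be counted as nuclei.

**2. Does the clear outline show that staining succeeded?**

No. Silver can stain whole cells while also forming flakes.

**3. What should she do with her remaining sections?**

She should apply the antibodies and iridium, omit silver, and measure fin area from the combined cytoplasmic, membrane and matrix channels.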